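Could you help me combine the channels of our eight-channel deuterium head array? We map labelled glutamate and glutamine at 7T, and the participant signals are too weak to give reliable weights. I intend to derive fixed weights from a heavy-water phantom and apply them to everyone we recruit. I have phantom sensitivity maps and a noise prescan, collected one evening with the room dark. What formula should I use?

For each voxel, use weights proportional to C⁻¹s, where C is the channel noise covariance and s contains the complex sensitivities. Multiply each channel by its conjugated weight and sum. These weights transfer only if participants have similar noise covariance, so settle the room state first.

Darkness does not guarantee a quiet prescan. Lighting supplies may remain energised after normal switch-off, adding correlated noise that an on/off comparison cannot expose.

Have facilities label the lighting breaker, which may be in the technical room. Confirm that you may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting remain available.

With the phantom loaded, the door closed and gain and bandwidth fixed, record noise without transmitting with lights on, switched off and isolated at the breaker. Repeat, comparing standard deviations, spectra and covariance against breaker-off. This practice comes from one installation, so your benefit needs measuring.

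Unless the switch is equally quiet, redo your calibration with the breaker off and scan everyone that way. Warn participants, confirm that you can monitor them, and restore lighting before bringing them out.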